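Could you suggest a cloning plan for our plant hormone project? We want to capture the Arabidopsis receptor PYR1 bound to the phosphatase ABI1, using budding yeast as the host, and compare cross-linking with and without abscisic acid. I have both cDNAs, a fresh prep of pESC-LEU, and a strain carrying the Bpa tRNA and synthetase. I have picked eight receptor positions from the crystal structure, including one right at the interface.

Start with the empty vector. Beside its marker, pESC-LEU carries a leucine tRNA gene reported to lower Bpa incorporation sharply. Cloning straight into it could leave cross-links too faint to compare between hormone conditions.

First, locate that gene, which begins 463 nucleotides upstream of the LEU2 start codon and may be unannotated. After confirming that HpaI and SfoI cut nowhere else, drop out the segment between their sites and close the purified, blunt-ended backbone with ligase. Verify the join by sequencing and the marker by growth on medium lacking leucine. Inspect any other LEU2 plasmid you use for the same gene.

Second, insert your cDNAs under yeast promoters, giving PYR1 a C-terminal triple FLAG tag and a non-amber stop. Derive each single amber mutant from this parent.

Third, pilot the interface mutant with hormone present. Full-length receptor should depend on Bpa, initially 0.5 mM, and the shifted band should also need 365 nm light.

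The interference has only been described qualitatively, so include that mutant on stock vector if you want to know its size.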